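In plate-based single-cell RNA-seq of mouse blood leukocytes, haemoglobin transcripts can persist despite two red-cell lyses, three washes and sorting of DNA-positive singlets. Roughly two-fifths of wells that pass quality control may carry them, although how typical that share is remains uncertain. Discarding these wells as rare outliers could therefore cost much of your dataset, while ignoring them could bias comparisons if globin takes a substantial share of reads.

One possible explanation is that red cells, which lack nuclei, pass the DNA gate alongside a leukocyte. RNA released during lysis is another. Measuring globin per well helps in either case, and it is cheap enough to do in other blood preparations too.

Score each well by averaging log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Also record raw globin counts and their fraction of total counts, because a positive well may contain very little. Plot these by animal, plate and condition to reveal confounding, and include no-cell wells. Similar globin counts in no-cell wells point to background contamination, which calls for cleaner handling and background correction. Clean no-cell wells do not exclude free RNA, which can arrive in the sorted droplet. If substantial globin occurs only in a subset of cell-containing wells, a Ter119 exclusion gate is the first thing to try in your next sort, though its benefit is not established.

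Ordinary quality control is enough when globin proves negligible or confined to a few wells. Nuclear DNA methylation calls from the same wells need no globin correction, since neither enucleated red cells nor free RNA contribute nuclear DNA.

Mouse blood transcriptomes still separate into the broad leukocyte types, in the expected proportions, when globin-positive wells are retained. Keep wells that have a clear leukocyte identity and adequate non-globin depth.

One way to account for the signal is to include it as a covariate when testing differential expression or the number of detected genes. The scores may form tiers, such as absent, intermediate and high. Cut at the valleys in your own histogram, without reading the tiers as numbers of red cells, or keep the score continuous if there are no valleys.

How much this adjustment helps is not established, so make the comparison part of your analysis. Score every well and, where globin is common and substantial, keep the positive wells, run your main test with and without the covariate, and confirm the result in globin-free wells.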